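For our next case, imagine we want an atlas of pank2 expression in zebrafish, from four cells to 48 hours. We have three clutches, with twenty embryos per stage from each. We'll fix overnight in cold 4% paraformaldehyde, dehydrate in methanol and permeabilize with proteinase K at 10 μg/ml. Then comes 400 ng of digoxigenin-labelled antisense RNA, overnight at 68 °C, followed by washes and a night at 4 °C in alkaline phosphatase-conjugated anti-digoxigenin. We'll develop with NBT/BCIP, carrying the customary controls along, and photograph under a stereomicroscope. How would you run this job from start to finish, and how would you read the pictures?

The run begins with staging, dechorionating, fixing and storing embryos in methanol at −20 °C, with pigment suppressed or bleached in older ones. After rehydration, proteinase K is timed by age: roughly none for cleavage stages, ten minutes at 24 hours and twenty to thirty at 48 hours. Embryos are refixed, prehybridized and hybridized in formamide buffer, washed hot down to 0.2× SSC, blocked and incubated with antibody. After thorough washing, colour is developed in darkness at pH 9.5, stopping samples and stage-matched controls together, before photography in glycerol.

Stuck probe, stuck antibody or endogenous phosphatase could mimic expression, especially a broad pattern. To mislead, however, background would have to rival the antisense signal while sparing the customary sense and no-probe controls. That is unlikely, since hybridization at 68 °C largely inactivates endogenous phosphatases, stringent washes remove loose probe, and those controls expose what remains.

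The plan is sound. Purple cellular staining that recurs across clutches and is absent from controls should be read as pank2 mRNA, with four-cell signal representing maternal transcript. Domains should be recorded by stage from lateral and dorsal views, treating intensity as qualitative because thicker tissue looks darker.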